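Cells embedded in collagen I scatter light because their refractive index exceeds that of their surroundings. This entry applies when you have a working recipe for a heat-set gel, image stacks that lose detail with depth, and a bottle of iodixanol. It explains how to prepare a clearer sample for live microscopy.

1. Keep iodixanol out of every casting ingredient. Matching cells takes about 22% w/v, yet a seventh of that can reversibly block collagen gelation.
2. Let the collagen solidify at 37°C, since warming a premix will not set it.
3. Only then equilibrate with isotonic iodixanol medium, refreshing it two or three times because the gel's water dilutes it.
4. Verify firmness and viability, as this soaking route is unproven.
5. If premixing is unavoidable, photocrosslink norbornene-modified collagen with thiolated gelatin, because covalent networks need no fibril assembly.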